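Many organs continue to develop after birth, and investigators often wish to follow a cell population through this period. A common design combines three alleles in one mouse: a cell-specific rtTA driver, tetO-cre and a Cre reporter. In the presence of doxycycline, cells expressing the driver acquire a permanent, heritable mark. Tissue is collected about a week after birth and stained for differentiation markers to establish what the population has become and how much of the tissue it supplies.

The natural first choice is medicated chow for the nursing mother. Although effective in pregnancy, this route can label newborns poorly, probably because little doxycycline reaches them in milk. The lineage then appears smaller than it is. Maternal injections share the dependence on milk.

Induction at birth should instead begin with the pups. Withhold doxycycline during gestation, then administer 100 mg/kg intraperitoneally to each newborn at P0, using a 30-gauge or finer needle. A convenient preparation is 10 mg/mL in sterile saline, given at 10 µL per gram of body weight. From then until collection, provide the mother with chow containing 625 mg/kg doxycycline. The resulting label covers the entire treatment period and should not be read as a pulse.

Judge success by the proportion of driver-expressing cells that carry the reporter, using untreated animals of identical genotype to assess background. This practice derives from limited experience in Pdgfra-expressing lung mesenchyme, and maternal dosing may be sufficient elsewhere. With a new driver or tissue, compare the routes in a small pilot.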